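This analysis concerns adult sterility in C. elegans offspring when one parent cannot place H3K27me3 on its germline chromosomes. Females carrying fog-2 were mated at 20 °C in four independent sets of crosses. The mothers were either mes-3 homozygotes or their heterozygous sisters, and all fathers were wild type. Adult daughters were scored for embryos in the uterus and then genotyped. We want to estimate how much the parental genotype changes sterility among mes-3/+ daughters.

Compare the two maternal groups directly, using the crosses as performed. A special background becomes a concern when the question is whether sperm lacking H3K27me3 cause sterility. That effect reportedly depends on mes-3/+; fem-2(ts) mothers, with 15 °C the rearing temperature known to work, so a negative result with fog-2 would say little. Here every father was wild type and supplied normally marked sperm. The contrast tests the ordinary maternal effect of mes-3, which needs no fem-2 sensitization.

For each set and maternal genotype, we will divide the number of sterile mes-3/+ daughters by the number of mes-3/+ daughters scored. We will subtract the proportion for heterozygous mothers from that for homozygous mothers, and report all four differences with their mean and a confidence interval. The independent set will be the unit of replication, because siblings share a mother and a plate. Animals lost before adulthood will be listed separately.

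Excess sterility from homozygous mothers will be read as a maternal requirement that a paternal gene copy does not replace. The report will state parental genotypes and temperature.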